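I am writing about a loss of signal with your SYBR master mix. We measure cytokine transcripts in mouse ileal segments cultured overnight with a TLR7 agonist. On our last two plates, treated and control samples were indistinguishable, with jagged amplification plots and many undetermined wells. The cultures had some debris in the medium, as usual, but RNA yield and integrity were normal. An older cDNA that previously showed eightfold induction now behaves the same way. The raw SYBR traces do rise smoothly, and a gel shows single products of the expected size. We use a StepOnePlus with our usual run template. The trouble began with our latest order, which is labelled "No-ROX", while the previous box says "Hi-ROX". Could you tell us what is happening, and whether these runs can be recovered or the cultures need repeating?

The switch to No-ROX mix is almost certainly the cause, and your runs should be recoverable without repeating the cultures. Your StepOnePlus template probably still specifies ROX as the passive reference. With no ROX present, the software divides the SYBR signal by background noise, producing jagged plots and undetermined wells. The smooth raw traces and correct products show that amplification worked.

Save a copy of each run file, open Plate Setup, and change the passive reference to None under Assign Targets and Samples. Reanalyse with automatic baseline and a fresh threshold, since your old threshold will be on the wrong scale. Use the same threshold for all samples of a given target.

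Check the older cDNA first. If its roughly eightfold induction returns, replicates agree within about 0.3 cycles, and melt curves and negative controls look normal, you can use the data. Scatter may be slightly higher without ROX correction. If the plots remain odd, check that the baseline window ends before amplification begins. Should replicates still disagree, rerun the qPCR from your existing cDNA.

For future plates, reorder the Hi-ROX version, which suits this instrument. You can use up the current box with the reference set to None, or add separate ROX at the concentration its instructions specify for the StepOnePlus. Save a clearly named template for each mix, and keep samples you intend to compare on the same formulation.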